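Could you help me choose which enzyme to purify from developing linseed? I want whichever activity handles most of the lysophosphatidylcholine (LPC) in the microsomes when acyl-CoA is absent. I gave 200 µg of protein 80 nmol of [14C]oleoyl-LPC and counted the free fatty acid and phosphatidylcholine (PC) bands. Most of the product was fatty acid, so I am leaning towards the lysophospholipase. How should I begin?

First repeat the assay with added LPC matched to the membranes' own pool, measured by TLC and gas chromatography. If linseed resembles safflower, at about 14 nmol/mg, you added nearly thirty times that pool. Such an excess can favour fatty acid and send you after the wrong enzyme. This effect is thinly documented, so also try 0.5, 2 and 5 times the pool. Count diacylglycerol with PC, its probable source, and multiply absolute amounts by (added + endogenous)/added to allow for unlabelled LPC. Pursue the lysophospholipase if fatty acid still exceeds both products combined at the matched dose.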